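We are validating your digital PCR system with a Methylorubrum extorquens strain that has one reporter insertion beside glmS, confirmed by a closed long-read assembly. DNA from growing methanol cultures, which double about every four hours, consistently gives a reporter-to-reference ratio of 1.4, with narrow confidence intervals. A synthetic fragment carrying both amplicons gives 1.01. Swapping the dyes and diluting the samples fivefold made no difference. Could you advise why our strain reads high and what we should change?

The likeliest cause is chromosome replication. In growing cells, loci near the origin are copied earlier and so outnumber those near the terminus. If your reporter is nearer the origin than your reference, a single insertion will read above 1. With a four-hour doubling time, 1.4 corresponds to the loci being copied roughly two hours apart, which is plausible because slow growers may also replicate slowly. Your synthetic control, dye swap and dilution argue strongly against assay bias or saturation.

Please check both positions relative to the origin in your assembly, then move the reference to a unique sequence within about 10 kb of the insertion, outside any homology arms. On your existing DNA, that should give close to 1.0. Digest with an enzyme that cuts between the amplicons but within neither, so that they partition independently.

To confirm the cause, measure the new reference against the old one in wild type harvested at the same growth stage. Position alone should give about 1.4 there too. With your current assays, you can also test DNA from a culture well into stationary phase. The ratio should fall towards 1, but old cultures can retain the bias, so a high result would not rule it out. Read depth in your sequencing data should also show the gradient if that DNA came from growing cells.

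If the neighbouring reference still gives 1.4, look for a duplication in part of the population, which a consensus assembly can hide. Restreak, test three colonies and inspect raw reads spanning the insertion. Otherwise, adopt the neighbouring reference for your validation, since it works regardless of growth phase, whereas a fixed correction may not hold between harvests.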